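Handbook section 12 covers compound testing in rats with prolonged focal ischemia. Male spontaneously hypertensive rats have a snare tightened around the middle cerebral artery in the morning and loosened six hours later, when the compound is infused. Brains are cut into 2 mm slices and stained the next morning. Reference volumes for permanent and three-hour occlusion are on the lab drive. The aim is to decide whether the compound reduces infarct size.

1. Expect untreated six-hour infarcts to be about half again as large as permanent ones. Release at two to four hours matches permanent occlusion, but later reflow can add damage.

2. Compare the compound with vehicle released at six hours, and run a permanent group alongside. Using permanent controls alone could hide real protection.

3. Pilot both controls, because the excess is not found in every laboratory.

4. Allow 16 × (SD / difference)² + 1 rats per group, plus exclusions, starting from an SD of 40 to 45 mm³. This gives 80 percent power at a two-sided 5 percent level.

5. Watch the artery refill, since failed release mimics permanent occlusion. Match anesthesia and feeding, and measure glucose before release, since eating raises it.

6. At 24 hours after occlusion onset, sum (contralateral area − surviving ipsilateral area) × 2 mm. Record the contralateral to ipsilateral hemisphere ratio too, because residual swelling may contribute and these volumes do not establish lasting loss.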